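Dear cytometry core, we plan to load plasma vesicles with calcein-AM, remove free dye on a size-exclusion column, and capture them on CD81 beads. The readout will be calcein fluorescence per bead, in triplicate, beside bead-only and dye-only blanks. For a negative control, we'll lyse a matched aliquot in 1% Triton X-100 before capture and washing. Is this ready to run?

Leftover dye is most people's first worry, and your column takes care of it. I also checked whether your signal could outlive the lysis, as can happen whenever a remnant is enough for detection. In assays that pair CD81 with a second surface protein, Tween-20 can actually increase the reading, probably because both proteins remain anchored in numerous fragments.

For that to happen, the detected label must stay attached to the pieces. Yours is calcein, which after cleavage is a water-soluble dye held in by a sealed membrane. Once Triton opens the vesicle, the dye disperses and is washed away. The beads may still catch scraps bearing CD81, but those have no trapped calcein to report.

Your control suits your readout, so please book the instrument and run the plan as written.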